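A cell biologist would naturally assume that a well with no visible organoid holds no progenitor. Yet some mammary progenitors make clones too small to notice, and only replating reveals them. A detection limit suited to one population can erase much of another.

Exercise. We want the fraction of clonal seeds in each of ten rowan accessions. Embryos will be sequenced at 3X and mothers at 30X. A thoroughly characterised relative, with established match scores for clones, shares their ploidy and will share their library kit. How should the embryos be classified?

Solution. The ready-made standard describes one population, and true cases elsewhere may fall beneath it. A clone with a low match score is like the apparently empty well: overlooking it turns a difference in detectability into an apparent shortage of clones. Unlike the cell biologist, we have a known positive for every family in the mother herself.

She is worth testing because some apple genotypes mismatch themselves enough to resemble outcrosses, even with ploidy, coverage and kit held constant. The reason is unknown, and rowan may or may not do likewise. Sequence one to three fresh libraries per mother at 3X alongside the embryos, known clones and sexual controls. Plot replicate scores by mother, pool only those that agree, and set fifth-percentile cutoffs separately for any low group before classifying its embryos.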